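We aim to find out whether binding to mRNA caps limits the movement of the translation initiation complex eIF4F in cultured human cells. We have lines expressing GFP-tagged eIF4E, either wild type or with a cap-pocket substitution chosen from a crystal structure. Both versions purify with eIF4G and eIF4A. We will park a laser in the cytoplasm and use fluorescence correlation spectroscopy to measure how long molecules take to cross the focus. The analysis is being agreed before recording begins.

Shorter crossing times alone will not establish a role for caps. Tripling mass slows free diffusion only about 1.4-fold, so large mobility changes usually reflect contacts with much slower structures. A mutant can assemble correctly yet lose one of those contacts, whichever instrument measures its movement.

The first and decisive step is to test outside partners. We will purify each complex through the tag and blot for its subunits, endogenous eIF3 and poly(A)-binding protein. We will divide partner signal by recovered complex and compare replicates, with and without RNase to distinguish protein contacts from RNA bridges. A mutant with weakened protein contacts will be replaced. We do not know whether this substitution affects them, and the structure cannot tell us.

Second, we will verify the intended defect against wild type, using a direct cap-binding assay and cap-dependent translation in an eIF4E-depleted extract. A mutant that still binds could move normally and falsely suggest that caps are irrelevant. If resources allow, an independent substitution will undergo both steps.

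Third, we will calibrate the focal radius w with a dye of known diffusion coefficient. We will record cells of similar brightness from three independent cultures, including free GFP as a fast reference.

Fourth, we will fit all autocorrelation curves with the same model and convert each diffusion time τ using D = w²/(4τ). We will plot coefficients and slow fractions per cell, looking for unusually fast cells that may contain excess unassembled eIF4E.

Finally, we will credit cap binding only if a binding-dead mutant with intact partner contacts moves faster. If it moves normally, cap binding is probably not a major restraint, although a small active population could escape detection. Should verified mutants disagree, we will look for an additional defect in the one that departs from wild type.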